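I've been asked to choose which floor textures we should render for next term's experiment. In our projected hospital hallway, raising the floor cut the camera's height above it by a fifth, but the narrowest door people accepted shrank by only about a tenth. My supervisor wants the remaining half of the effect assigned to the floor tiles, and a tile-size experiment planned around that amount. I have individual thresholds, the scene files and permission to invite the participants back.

Before I budget for tiles, I need to know whether half an effect is really missing. That figure assumes experienced eye height also dropped by a fifth. But people needn't feel level with the vanishing point, and their apparent eye level can rise along with the floor. I could spend a term explaining a denominator error.

So the return visit comes first. With the original posture and display, and one fixed door width, each person will slide a line to eye level eight times per hallway, alternating top and bottom starts. I'll shuffle the scenes and add a blank screen to check for general bias.

For our vertical screen, H = hD/d, where h is the mean setting's height above that hallway's door base, D the simulated door distance and d the viewing distance. I'll tabulate threshold/H next to the geometric ratio, then divide the proportional threshold change by the proportional change in each height, with confidence intervals.

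A subjective value near one would leave little for tiles to explain. A clear shortfall would make texture worth testing, though it wouldn't prove texture responsible, since subjective scaling is itself only a hypothesis.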